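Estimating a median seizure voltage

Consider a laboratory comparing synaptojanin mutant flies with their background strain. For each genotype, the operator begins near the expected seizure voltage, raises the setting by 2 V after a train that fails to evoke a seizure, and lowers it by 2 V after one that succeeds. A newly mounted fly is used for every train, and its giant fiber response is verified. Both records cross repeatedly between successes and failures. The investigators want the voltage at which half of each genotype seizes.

Stepping the voltage can distort thresholds when the same fly receives successive trains, since weak ones may protect it from later seizures to an extent that depends on genotype. Such designs call for a separate group started above the typical threshold.

In this design, the animal changes at every step, so none carries a history of unsuccessful trains. Standard up-and-down analysis is appropriate. Fit a probit curve of seizure outcome against voltage for each genotype, read off the 50% points, and report their difference with a confidence interval.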